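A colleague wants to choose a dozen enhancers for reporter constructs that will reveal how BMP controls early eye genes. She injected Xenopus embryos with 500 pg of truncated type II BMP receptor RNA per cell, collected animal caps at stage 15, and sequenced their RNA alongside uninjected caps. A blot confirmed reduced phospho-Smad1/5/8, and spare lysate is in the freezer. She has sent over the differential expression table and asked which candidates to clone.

Most people would rank the genes by fold change and clone from the top. That ranking may mix two pathways. At this dose, the receptor can remove most Activin/Nodal–Smad2 activity while leaving about half of BMP activity, and the combined loss promotes retinal fate. Her reporters could end up tracking the wrong signal.

Before cloning, she should probe the spare lysate for phospho-Smad2, then titrate from 500 pg down to 30 pg with an uninjected control. Each blot needs both phospho-Smads, both total Smads and a loading control, using 20–75 µg of protein prepared with phosphatase inhibitors. Remaining activity equals the treated phospho-Smad/loading ratio divided by the control ratio.

The usable dose inhibits BMP most while keeping phospho-Smad2 within control variation. There may be none, in which case she needs another reagent or must label her list as responses to dual inhibition.

She should then retest candidates with control, BMP inhibitor, 100 µM SB431542 and both, cloning those that respond to selective BMP inhibition. Findings differ across labs, and fate evidence comes mostly from grafts, so her transcripts need this direct check.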